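When does a measurement deserve the name we give it? Arginine-rich calf histone is traditionally called H3, yet the powder can consist mostly of other histones that purify alongside it. Weigh it out as H3 and you overstate your dose.

Or take free cysteine, measured after capping it with a reactive chemical. The chemical also draws cysteine out of a reversible complex with pyruvate, so a real fall can disappear. Both numbers credit one component with a larger pool.

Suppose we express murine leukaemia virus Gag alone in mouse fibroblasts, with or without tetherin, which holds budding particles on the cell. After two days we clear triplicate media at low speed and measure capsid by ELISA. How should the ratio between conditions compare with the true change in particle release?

Total capsid is our powder, and particles are the ingredient on the label. If soluble capsid keeps escaping while particles stay tethered, it will mask their decline, as bound cysteine masks the loss of free. I would suspect too small a ratio.

With HIV-1 p24, fivefold to eightfold in medium can mean twentyfold to fortyfold in pellets, probably because most of the remaining antigen is free. Labs disagree even there, so test our mouse system. Pellet equal volumes through 20% sucrose, check that pellet and unpelleted antigen account for the input, and compare the pellets, allowing for cellular Gag. Until then, call the unfractionated ratio a probable minimum.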